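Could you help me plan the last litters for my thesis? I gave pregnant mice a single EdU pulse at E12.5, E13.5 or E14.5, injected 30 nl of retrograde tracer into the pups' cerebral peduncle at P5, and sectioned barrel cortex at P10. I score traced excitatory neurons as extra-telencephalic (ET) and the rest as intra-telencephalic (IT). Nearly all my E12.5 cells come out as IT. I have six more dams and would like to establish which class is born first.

Use the remaining litters to label IT neurons directly, by saturating the corpus callosum at P5. Immature IT neurons broadly send axons there, including many they later prune. Your small peduncle injection catches mainly E13.5 neurons. The E12.5 cohort escapes it but also lacks callosal labeling, so calling those cells IT can reverse the apparent birth order.

Inject 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than 9 nl per second. In pilot pups, confirm confinement to the tract after two hours.

At P10, count the opposite hemisphere, keeping only brains with most upper-layer and layer 5A neurons labeled. For each layer and pulse, divide traced EdU-positive neurons by all EdU-positive excitatory neurons to get the IT fraction. Keep E14.5, which supplies many deep IT neurons.

Give some pups a second color in the peduncle, expecting almost no overlap. Report double-negative cells separately and stain for TLE4, since their identity is unsettled.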